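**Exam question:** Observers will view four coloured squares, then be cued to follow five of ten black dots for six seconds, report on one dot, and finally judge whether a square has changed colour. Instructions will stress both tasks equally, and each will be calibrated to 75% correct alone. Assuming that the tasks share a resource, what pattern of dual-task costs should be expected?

**Model answer:** The instructions are symmetrical, but the timeline is not: one task must outlast the whole of the other. That tends to concentrate losses in the longer task, probably because people attend preferentially to the one that interrupts it.

The squares should therefore be remembered less accurately, while tracking may show little or no decline. An investigator could mistake that for independence, although the resource is shared by assumption.

Enclosing tracking in the retention period can hide its cost even with matched baselines and tracking reported first. To expose interference in both directions, show the squares and target cues together for about 1.2 seconds, run the motion, and present both probes together. Only at that point should observers learn which single, randomly chosen answer to give.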